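Is the tallest survivor the best at keeping out infection? In Arabidopsis exposed to Verticillium fungus, the least stunted families can harbour the most fungus. Development time is the probable link, since slow families tend to be both more stunted and less colonised.

Choice experiments offer a similar trap. After two options swap rewards, picking the lower-valued one is scored as exploring, although habit produces the same choice. In both settings, groups can be ranked by a trait that nobody meant to score.

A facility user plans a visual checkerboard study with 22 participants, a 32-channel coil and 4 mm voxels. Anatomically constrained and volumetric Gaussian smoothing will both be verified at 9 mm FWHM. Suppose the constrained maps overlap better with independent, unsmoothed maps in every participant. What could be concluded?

Only that they agree better at equal FWHM. The unintended trait, corresponding to development time or habit, is weaker smoothing. Cutting connections leaves fewer voxels to average, particularly when voxels are as thick as cortex. This applies in every participant, so consistency cannot establish an anatomical benefit. Both methods might even be worse than doing nothing.

For a stronger claim, we ask for two controls: no smoothing, and a Gaussian matched on noise reduction. Pass repeated unit-variance white noise through each participant's constrained smoother, then narrow the Gaussian until median gray matter output variance is equal. Check the match against real residuals. Credit anatomy if the constrained maps still win, and say whether they also beat the unsmoothed ones.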